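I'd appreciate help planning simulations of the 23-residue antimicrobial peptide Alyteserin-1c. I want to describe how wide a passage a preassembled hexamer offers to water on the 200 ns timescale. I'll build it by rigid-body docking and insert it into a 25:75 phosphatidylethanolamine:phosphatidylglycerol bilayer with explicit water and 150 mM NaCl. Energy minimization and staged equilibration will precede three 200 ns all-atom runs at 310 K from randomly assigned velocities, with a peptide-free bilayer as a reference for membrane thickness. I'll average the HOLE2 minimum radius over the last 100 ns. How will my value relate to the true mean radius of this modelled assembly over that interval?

Your number starts with the docked hexamer, which relaxes in the bilayer before you sample it. Starting velocities could matter if you were waiting for a pore to nucleate, but yours is preassembled. They would change the description only if runs settled into distinct open and collapsed states. Modest differences in side-chain packing are likelier, and your three runs would expose a split. Even a collapse would be a real property of the model.

Next, the coordinates pass to HOLE2, and any atoms you omit become empty space. A lipid entering between helices could then narrow the passage unnoticed, so keep lipids in the selection while excluding water and mobile ions. Make the assembly whole and centre it, so the probe follows the lumen. HOLE2 then fits spheres, leaving out the corners of an irregular opening, and taking the minimum discards the wider sections. Both suit a bottleneck measurement, since water must pass the narrowest point.

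Your value should closely match this assembly's true mean bottleneck radius over 100–200 ns, probably within a few tenths of an ångström as a rough estimate, depending on the atomic radii used. Take each frame's minimum before averaging, and retain closed frames. It will naturally be smaller than the radius averaged along the whole channel.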